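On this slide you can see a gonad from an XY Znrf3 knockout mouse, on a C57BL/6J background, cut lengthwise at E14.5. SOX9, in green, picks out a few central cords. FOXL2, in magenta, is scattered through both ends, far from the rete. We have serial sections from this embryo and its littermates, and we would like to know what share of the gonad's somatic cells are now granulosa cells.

You will be tempted to count magenta. But this mutant makes relatively few granulosa cells and a great many supporting-like cells, which can express Foxl2 too. Normally you find them by the rete. Here their marker, Pax8, runs out into the poles, so you can discard the rete and the interstitium and still count too many.

So stain for PAX8 alongside these two, with NR5A1 for your somatic denominator. Now, where do you put the threshold? The mesonephric tubules will blaze, which tells you the stain worked. Set your cutoff from the negative control, though, because the supporting-like cells with most Foxl2 have least Pax8.

Go through each pole, the middle and the mesonephric border. Divide the magenta cells lacking SOX9 by the somatic total and multiply by a hundred. Do it again without the PAX8-positive ones. That second figure gives your candidates, and the drop shows how much was doubtful.

I say candidates because this stain has not been validated, and we know of no clean marker. For real proportions, cluster single-cell transcriptomes from individual gonads with same-stage C57BL/6J ovaries and testes.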